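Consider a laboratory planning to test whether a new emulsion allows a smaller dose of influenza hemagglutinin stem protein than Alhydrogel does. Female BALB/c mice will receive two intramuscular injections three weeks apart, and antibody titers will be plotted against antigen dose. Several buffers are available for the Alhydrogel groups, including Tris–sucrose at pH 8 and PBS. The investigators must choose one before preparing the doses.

The customary choice is the buffer that gives the most complete adsorption, but binding does not establish potency. Stem protein is over 90% adsorbed in Tris–sucrose at pH 8 with or without 140 mM NaCl, yet the salt-free version gives lower titers and weaker protection. Using it would inflate the emulsion's apparent saving of antigen. If salt works by aggregating alum, adding NaCl provides that benefit, and if it works by restoring tonicity, the remedy is identical.

A suitable final composition is 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, corrected for the volume of adjuvant stock. PBS containing 1 mM KH2PO4, 3 mM Na2HPO4 and 155 mM NaCl at pH 7.4 is an alternative. It gives higher titers than NaCl-free buffer despite adsorption of only 70–80%.

Record adsorption in the finished mixture and assess potency in the mice. One option is 0.1, 1 and 10 µg of antigen with a constant 50 µg of Alhydrogel in 100 µl. This laboratory should build its reference curve in Tris–sucrose with 140 mM NaCl.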